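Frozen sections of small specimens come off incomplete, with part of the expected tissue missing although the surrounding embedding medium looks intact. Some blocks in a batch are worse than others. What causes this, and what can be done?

Most likely the tissue isn't bonded to the medium and drops out during cutting, usually because a film of buffer or sucrose surrounded it at freezing. Uneven blotting would explain the variation between blocks. Compare the block face with a fresh, unwashed section, then work through these:

1. If tissue is in the block but the section has a clean hole, suspect poor bonding. Wick off liquid, leave fixed specimens in OCT for 15 to 30 minutes, then embed in fresh OCT without bubbles.
2. If the tissue crumbles or looks spongy, suspect poor cryoprotection or slow freezing. Give fixed specimens 30% sucrose overnight, then freeze in dry-ice-cooled isopentane. For existing blocks, try a fresh blade, 14 to 20 µm sections and a few degrees warmer.
3. If sections are complete until staining, tissue is washing off. Use charged slides, dry for an hour and wash gently.
4. If there is no hole and the missing part appears in later sections, the specimen is tilted or curled. Adjust the chuck, and embed the next ones flat against the mold floor. Threadlike specimens can still freeze askew there, so for lengthwise sections of fixed ones, re-embed on a bed of OCT already cut flat on the chuck. Keep the head angle and chuck rotation unchanged so they lie in the cutting plane.

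For precious blocks, tape transfer can hold sections together. Fixed specimens can also be thawed, rinsed and re-embedded, and gelatin-sucrose often supports tiny ones better than OCT. Test on a poor block first.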